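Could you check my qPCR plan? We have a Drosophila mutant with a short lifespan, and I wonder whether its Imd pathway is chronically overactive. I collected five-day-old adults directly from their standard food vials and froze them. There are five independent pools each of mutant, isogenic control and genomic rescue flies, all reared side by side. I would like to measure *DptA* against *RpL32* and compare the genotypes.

Your plan is suitable, and *DptA* is a sensible target.

The time to worry about it is after a strong challenge. At six hours into a heavy *Providencia rettgeri* infection, for instance, Diptericins may show no trace of a lost negative regulator, and *Attacin D* is the better reporter. Depending on the microbe, Toll may also share control of a transcript and cover up the loss of a repressor confined to Relish-only transcription. Your flies came directly from their food vials. With no infection driving either pathway, control Diptericin should be low and have ample room to increase.

Proceed as follows.

1. Extract all fifteen pools together or in batches balanced by genotype. Remove genomic DNA and make cDNA from equal quantities of RNA.
2. Confirm with a dilution series that both primer pairs amplify with efficiencies near 100 percent.
3. Run technical replicates, along with controls lacking template or reverse transcriptase. Basal *DptA* may amplify late, so make sure it falls within the assay's quantifiable range.
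4. Average the technical replicates and subtract the *RpL32* Ct from the *DptA* Ct for each pool. Subtract the mean control ΔCt from each value, then plot 2^(−ΔΔCt).
5. Analyze ΔCt by ANOVA, comparing mutant with control and mutant with rescue. Show every pool, because resting expression can vary from vial to vial.

Laboratories report mixed results on the sensitivity of individual peptide genes, so use your raw Ct values to verify that the control baseline really is low in your stocks.

Higher *DptA* in the mutant, returning toward normal with the rescue construct, would support chronic Imd activation caused by your mutation. Whether that activation shortens life would need a separate experiment.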